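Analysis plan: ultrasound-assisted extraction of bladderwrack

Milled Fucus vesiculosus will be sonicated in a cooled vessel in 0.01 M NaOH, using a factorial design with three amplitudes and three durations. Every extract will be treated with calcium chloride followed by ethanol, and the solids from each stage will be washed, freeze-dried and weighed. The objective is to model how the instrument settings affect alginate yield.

The response variable will come from sugar composition. Calcium solids from mild extracts can be largely non-alginate, so their weight could exaggerate yield severalfold and favour settings that release fucoidan. Because the excess is poorly characterised, every run will be assayed.

Both precipitates will be hydrolysed, as calcium can leave alginate dissolved. Anion-exchange chromatography will quantify fucose, glucose, and mannuronic and guluronic acids, with an alginate standard establishing recovery. Percentage yield will equal 100 × solids mass × 0.907 × combined recovery-corrected uronic acid fraction ÷ dry seaweed mass. Fractions will be labelled by their measured sugars.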